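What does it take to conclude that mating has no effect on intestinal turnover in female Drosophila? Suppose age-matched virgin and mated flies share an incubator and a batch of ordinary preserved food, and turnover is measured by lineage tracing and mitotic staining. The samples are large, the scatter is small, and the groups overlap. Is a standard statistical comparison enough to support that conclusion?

You first need evidence that the virgins were unstressed. Their food can develop microbial slime even with 1.5 g/L Nipagin and 4.5 mL/L propionic acid, probably because there are no larvae to disturb it. Microbes can increase gut mitoses severalfold, so the mating effect may shrink, disappear or reverse. Large samples cannot help when most control vials share the problem.

1. Try your food with virgins at the planned density, temperature and transfer interval. Look every day for a glossy, sticky or mucous coating.
2. If you see one, double Nipagin to about 3 g/L in both groups and match the solvent. If vials stay clean and virgin turnover is low, keep your recipe.
3. Give both groups fresh food every one or two days, and sooner if the coating persists.
4. Note every surface at transfer. Commit in advance to excluding slimy vials, and report how many each group loses.
5. Measure cumulative replacement with a tracer such as esg-ReDDM, and count phospho-histone H3 positive cells at known times after mating. Estimate the mated/virgin ratio using vials as replicates.
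6. Read the absolute values too. Complete turnover takes around four weeks, so extensive replacement in virgins within one week suggests stress.
7. If the groups match, repeat both under the original and the slime-suppressing conditions. Falling virgin values and a new difference implicate husbandry. If both remain low, verify mating, sampling time and that the strain can respond.

Claim no appreciable effect only when the baseline is clean and the confidence interval excludes a meaningful change.

This advice rests on laboratory experience, without identified microbes or a controlled test of doses, so check for yourself that surfaces clear and that survival and egg laying stay normal. Nipagin alters the microbiota, and if that is your subject, frequent transfers may be preferable, though they affect it too. The problem does not arise in germ-free flies.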